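An estimate can look firm merely because its repeats all share the choice that would move it most. I met this twice in today's reading. In lifespan work, the share of a drug's benefit credited to slower aging can be highly significant yet change in the next cohort, probably because the fitted baseline and slope compensate for each other.

In plankton work, a species can seem to switch from photosynthesis to feeding each summer under one RNA reference database, but not under another. Probably genes absent from the reference get counted as inactive. Resampling the reads never uncovers this.

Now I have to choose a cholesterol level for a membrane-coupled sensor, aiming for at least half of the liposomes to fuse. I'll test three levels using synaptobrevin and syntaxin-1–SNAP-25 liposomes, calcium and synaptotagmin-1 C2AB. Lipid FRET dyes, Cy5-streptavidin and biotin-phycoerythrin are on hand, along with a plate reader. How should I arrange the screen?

My equivalent of the cohort or database will be who carries which probes. Dyes and Cy5-streptavidin on the synaptobrevin side tend to read high relative to the reverse, so a formulation might pass or fail on labeling alone, however well the wells agree. Lipid composition may affect the gap, so I can't assume one correction for all levels.

Since both lipid and content signals are vulnerable, I'll run both orientations at every cholesterol level. That means four batches per level, matched for size, lipid concentration, protein and probe spectra, with 5 µM streptavidin outside. I'll repeat with independent preparations and compare calibrated signals against the target only where the orientations agree. Elsewhere I'll list both values, without averaging, and mark the fused fraction as unknown.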